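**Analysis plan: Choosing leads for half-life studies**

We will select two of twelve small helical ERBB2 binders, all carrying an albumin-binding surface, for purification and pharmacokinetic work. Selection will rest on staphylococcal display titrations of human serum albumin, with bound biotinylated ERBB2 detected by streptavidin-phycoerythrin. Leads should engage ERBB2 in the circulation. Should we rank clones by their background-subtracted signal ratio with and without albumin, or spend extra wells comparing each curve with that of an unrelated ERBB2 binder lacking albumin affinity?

**Approach.** We will use the unrelated binder as a reference. High albumin lifts the signal of proteins that continue to bind ERBB2 in this system, while non-binders stay at background. The lift survives background subtraction, so a ratio of one or more could promote a partly competed clone.

**Measurements.** Candidates, reference and a non-binder will each be read at 0, 30, 100, 300 and 600 µM albumin, with one ERBB2 concentration throughout.

**Control review.** If the reference climbs and the non-binder does not, we will treat the baseline as shifting. If neither moves, we will accept a flat baseline. We will investigate nonspecific staining if both climb, and target or detection interference if the reference drops.

**Classification.** Candidates that decline against a steady or climbing reference will be flagged for competition. Those sharing its rise will be recorded as retaining binding, with weak competition still possible. We will not calculate reference-corrected scores, because binders need not gain proportionally.

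**Selection.** Clones that retain binding will go to surface plasmon resonance, and we will choose the two leads on those affinities.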